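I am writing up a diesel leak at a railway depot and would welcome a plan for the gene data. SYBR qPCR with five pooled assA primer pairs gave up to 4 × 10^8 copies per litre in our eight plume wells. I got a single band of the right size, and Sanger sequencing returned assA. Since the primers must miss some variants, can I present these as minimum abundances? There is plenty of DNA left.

Treat them as potentially inflated. SYBR also counts unrelated products, which can share your band and be individually too rare to disturb a Sanger read.

Assay uncontaminated depot wells, then deep-sequence products from high, low and uncontaminated samples. Identify sequence clusters against a general database and a reference tree. For each sample, multiply apparent copies by f = target reads / total quality-filtered reads, as a sensitivity check only. If f is low or the excess over background disappears, redesign the primers around confirmed local sequences. Meanwhile, report "apparent copies" and mention possible inflation.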